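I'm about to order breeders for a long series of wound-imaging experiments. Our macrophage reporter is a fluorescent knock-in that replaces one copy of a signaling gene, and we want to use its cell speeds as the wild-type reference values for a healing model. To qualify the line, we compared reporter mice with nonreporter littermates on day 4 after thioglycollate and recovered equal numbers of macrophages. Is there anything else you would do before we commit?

Yes, I would test movement more directly, because any slowness in the reporter will pass into every reference value. Your result shows normal accumulation. Macrophages that enter slowly and also leave slowly could produce exactly that result, even with just one allele lost. Nobody knows how commonly this happens, but you can check your line as follows.

1. Decide how large a difference your model could tolerate, and write down equivalence margins for both assays below.
2. Try your lipopolysaccharide (LPS) batch in thioglycollate-treated wild types. Continue only if counts clearly drop. Use the standard deviation of natural-log counts, s, to plan about 32s²/(ln Q)² mice per arm for 80% power, where Q is the retention ratio you need to detect. Tight equivalence margins will demand more animals.
3. Give both genotypes 1 mL of 4% thioglycollate intraperitoneally. On day 4, allocate them randomly to intraperitoneal PBS or 1.25 µg LPS in 250 µL, and lavage four hours later. This brief challenge is essential, because new arrivals have little time to mask departures.
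4. Measure absolute live F4/80-positive macrophage numbers, gating out eosinophils. For each genotype, divide the LPS geometric mean by the PBS geometric mean to get R. Then Q = reporter R / wild-type R. Get its confidence interval by fitting genotype, treatment, and their interaction to log counts and exponentiating the interaction's limits. A Q above 1 points to impaired exit.
5. Do transwells even if Q is reassuring. Take LPS-naive macrophages from about six mice per genotype, and load 100,000 per 5 µm insert in serum-free medium containing 0.5% BSA. Count the underside after 18 hours with and without 10 ng/mL MCP-1 beneath. Keep those comparisons separate, since dividing by baseline could remove the general slowness you care about.

Order the breeders if both assays' intervals sit inside your margins, remembering that this supports normal migration only under the tested conditions. Choose another reporter if Q's interval excludes 1 and the transwells agree. Otherwise, the line remains unqualified. Should the assays conflict, examine viability and LPS-induced cytokines, since cells can vanish from lavage without emigrating.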